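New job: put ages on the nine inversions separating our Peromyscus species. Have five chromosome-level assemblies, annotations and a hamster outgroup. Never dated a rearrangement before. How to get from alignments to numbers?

Start by placing each inversion on a dated species tree, which gives an age bracket, then refine it with sequence divergence where you can.

- Call inversions with minimap2 and SyRI, and confirm both junctions with long reads. Use the hamster to infer ancestral orientation, relying on gene order where alignment fails.

- Bracket each origin between the carriers' common ancestor and their split from the nearest noncarrier.

- Look for inverted duplicates at the two ends, excluding transposons. Align the copies, mask coding sequence and CpGs, and calculate age as corrected distance divided by twice the per-lineage rate. Use that for the inversion if it fits the bracket and the copies look made by the break itself, with shared intergenic sequence or truncated genes. Otherwise it's only an approximate maximum, because an inversion can split older tandem copies, even when the hamster has just one. Suspect that with two complete genes, and check for adjacent copies in the closest noncarrier.

- Without usable duplicates, compare arrangements over roughly 50 to 100 kb just inside each breakpoint, where exchange is lowest. This gives an approximate upper limit, because it includes ancestral diversity.

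Calibrate the rate on similarly filtered sequence from your own species, using a published Peromyscus split. Bootstrap in blocks and report calibration uncertainty too, as it will often dominate. If you have many carrier haplotypes, their common ancestor adds a minimum age.

Check population data before calling any inversion fixed. Deer mice carry many large polymorphic inversions, and one that conflicts with the species tree may predate the splits or have introgressed.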